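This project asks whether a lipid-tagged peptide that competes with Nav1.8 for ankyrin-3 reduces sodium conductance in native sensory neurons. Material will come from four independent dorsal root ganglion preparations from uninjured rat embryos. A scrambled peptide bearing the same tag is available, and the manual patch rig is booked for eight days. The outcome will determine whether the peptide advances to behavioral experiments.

**Rationale.** The primary comparison will use cAMP-stimulated neurons. Displacing ankyrin-3 has little measurable effect at rest, so an unstimulated comparison could eliminate a working peptide regardless of sample size.

**Pilot.** Because the evidence for this state dependence is limited, we will first verify that stimulation raises total sodium conductance in scrambled controls. We expect roughly a doubling, whereas the tetrodotoxin-resistant rise may be modest. We will also establish a nontoxic peptide concentration in stimulated cells.

**Allocation.** Most cells will go to stimulated scrambled and stimulated active groups, with two smaller resting groups. Cells per primary group will be estimated as 16 × (SD/difference)², using the pilot SD. A difference of one SD requires about 16 cells for 80% power. Any additional formal comparisons will require more.

**Treatment.** Peptides will be added 24 hours ahead. Immediately before recording, each coverslip assigned to stimulation will receive 250 µM 8-Br-cAMP for 30 minutes at 37°C. Start times will be staggered and recording windows kept short and equal, since the response may wane.

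**Measurement.** We will patch neurons under 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin, alternating groups within each day. Series resistance will be compensated by 60–80%. From −70 mV, we will apply 100 ms steps from −60 to +60 mV in 10 mV increments. The endpoint is Gmax = Imax/(Vtest − Vrev), where Imax is peak current density, Vtest is its test voltage and Vrev is the sodium reversal potential for our solutions.

**Decision.** We will model Gmax by treatment and culture. The peptide advances if the 95% confidence interval shows a reduction against stimulated scrambled controls. It fails only if sensitization is demonstrated and the interval excludes our minimum useful reduction, set here at 20%. Otherwise, we will repeat the experiment. Any reduction at rest will prompt checks for toxicity and direct block.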